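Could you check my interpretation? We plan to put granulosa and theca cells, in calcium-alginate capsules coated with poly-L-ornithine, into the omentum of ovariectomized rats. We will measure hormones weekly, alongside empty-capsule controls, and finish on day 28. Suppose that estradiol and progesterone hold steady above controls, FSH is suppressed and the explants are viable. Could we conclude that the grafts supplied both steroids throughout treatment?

Whenever cells work inside an implanted material, I ask whether it could change and reduce their output without killing them. With these capsules, estradiol can slide from about day 40-60, possibly through gel calcification, while progesterone, gonadotropins and viability all remain reassuring. Labs' results differ, so anyone running a three-month study should check estradiol weekly to the end.

That problem needs time, however. Your treatment ends well before the decline would begin, and you will have measured estradiol directly across the whole period of your claim. So yes, keep your capsules and schedule, and report that result as sustained secretion of both steroids for four weeks.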